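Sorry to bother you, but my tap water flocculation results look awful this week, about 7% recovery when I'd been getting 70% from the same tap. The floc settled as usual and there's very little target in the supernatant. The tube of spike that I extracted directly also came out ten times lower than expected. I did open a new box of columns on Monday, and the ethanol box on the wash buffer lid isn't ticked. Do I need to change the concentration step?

No, leave the concentration step alone. The directly extracted spike dropped tenfold too, so the loss is downstream, and relative to that tube your recovery is still about 70%. Almost certainly the wash buffer is missing its ethanol and is washing DNA off the columns.

Make up a fresh bottle with the stated volume of 96-100% ethanol, or add it to this one if you're sure none went in, scaling for what you've used. Check any second wash buffer too, then tick and date the lids.

Extract one spike aliquot with the corrected buffer before running samples. If it's still low, try an old-lot column and a fresh spike. Repeat everything extracted since Monday from retained material or new samples, as those numbers aren't reliable.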